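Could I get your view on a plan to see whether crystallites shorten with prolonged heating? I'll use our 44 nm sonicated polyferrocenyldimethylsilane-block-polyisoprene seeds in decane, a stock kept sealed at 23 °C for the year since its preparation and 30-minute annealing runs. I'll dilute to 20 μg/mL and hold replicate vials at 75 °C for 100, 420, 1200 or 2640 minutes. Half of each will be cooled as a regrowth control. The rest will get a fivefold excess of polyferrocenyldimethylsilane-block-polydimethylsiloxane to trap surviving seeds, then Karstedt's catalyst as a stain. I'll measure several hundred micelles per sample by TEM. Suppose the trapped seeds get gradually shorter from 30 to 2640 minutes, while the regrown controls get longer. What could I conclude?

Let's separate what our two measurements respond to. The stained segment marks the polyisoprene-rich stretch that survived heating. The control length reflects total polymer divided among surviving seeds, so longer controls mean fewer seeds. If crystallites never shortened and only vanished whole, we would see longer controls with roughly unchanged stained segments.

Could breakage give us shorter segments without any dissolution from the ends? It could, but it would multiply the seeds and shorten the controls. We see the opposite, so breakage alone fails, although some breakage followed by loss of fragments could contribute.

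Now let's look at where each point comes from. Our new vials cover 100 to 2640 minutes, but the 30-minute runs were done a year ago on fresh seeds. Sealing prevents evaporation, but it doesn't stop solvated, freshly sonicated cores from slowly becoming better ordered. At 75 °C we are selecting the most stable tail of the population, so a small gain in stability can change survival considerably. As a rough illustration, going from 10% to 20% survival would halve the regrown length from 440 to 220 nm, which could rival the effect of heating time. Ageing should favour survival, so it is more likely to mask early dissolution than to invent it, but either way the step from 30 to 100 minutes mixes storage with heating. It cannot explain a trend among the four new times, which share one history.

Provided the trend holds across those four, we can conclude that, in the aged stock, surviving crystallites shorten and their number falls between 100 and 2640 minutes. That fits slow dissolution, and argues against simple lengthwise ripening, which would lengthen the survivors. We cannot treat 30 to 2640 minutes as one kinetic curve or assume that fresh seeds have the same rates. Adding 30-minute vials from today's stock, with an unheated sample to recheck the 44 nm, gives us the baseline we need.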